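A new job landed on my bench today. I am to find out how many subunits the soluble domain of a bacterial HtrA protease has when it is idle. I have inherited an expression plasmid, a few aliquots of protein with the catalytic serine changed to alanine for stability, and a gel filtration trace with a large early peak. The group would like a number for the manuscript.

That trace only describes the mutant. Replacing the serine can turn a monomeric HtrA into a mostly hexameric preparation, so my number has to come from wild type. Could I just refold the aliquots to release trapped peptides? No, because the alanine would remain, and it may alter the protein itself. The evidence comes from one enzyme, so I need a direct comparison for mine.

I will restore the serine, keep the tag and boundaries, and purify both versions natively, saving every peak. Self-digestion may well be negligible. I will check that the wild type is full length on a gel and cuts β-casein.

Then both go over a calibrated column without substrate at 10, 50 and 200 µM, from pH 6 to 9, with separated peaks reinjected. Apparent mass divided by sequence mass estimates the count, and light scattering can settle doubtful values.

If intact, active wild type is monomeric, I will accept that, since HtrAs need not be trimers. Anything unique to the inactive protein gets reported as mutant-associated.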